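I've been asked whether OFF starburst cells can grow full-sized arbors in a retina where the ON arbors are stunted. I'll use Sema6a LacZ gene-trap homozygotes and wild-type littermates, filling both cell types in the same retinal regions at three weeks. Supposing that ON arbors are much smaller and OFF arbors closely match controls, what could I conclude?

Normal cells in a mutant with intact coding exons make me pause, since an incomplete shutdown can look like none at all. Yeast secreting a protein from an uninduced promoter can stain fully, probably because slight output saturates the assay. This very trap apparently keeps enough function to spare OFF cells, so claiming that they don't need Sema6a would be wrong, even with negative staining. That question takes a verified deletion.

But leftover function misleads only when the argument requires the gene to be absent. Mine requires only small ON arbors, which I'll measure directly. Even if residual Sema6A sustains the OFF cells, they will have reached full size beside stunted partners.

I'll use the trap as planned, compare areas animal by animal, and conclude from that result that normal OFF arbor area doesn't require full-sized ON arbors.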